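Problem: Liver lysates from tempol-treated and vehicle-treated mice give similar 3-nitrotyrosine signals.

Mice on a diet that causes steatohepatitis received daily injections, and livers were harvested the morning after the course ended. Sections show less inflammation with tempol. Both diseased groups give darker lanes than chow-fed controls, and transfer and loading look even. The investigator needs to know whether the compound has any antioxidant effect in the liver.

Possible cause: The signal rebounded before harvest. Tempol acts briefly, and nitrated protein need not preserve a record of earlier protection. In inflamed mouse skin, suppression is visible 30 minutes after injection and absent by 24 hours, even with improved pathology. Support for this timing is limited, so verify it in liver.

Remedy: Collect new tissue soon after a dose. Rerunning the existing lysates cannot reveal an effect that had already ended.

1. Pilot harvests at 30 minutes, several hours and immediately before the next scheduled injection.
2. Include vehicle controls at every time, and offset the injections so that each animal waits its assigned interval.
3. Freeze the liver immediately after euthanasia.
4. Measure whole-lane intensity relative to a loading control, reconfirm the disease-related increase, and compare treatments within each time.

Interpretation: A decrease confined to the early harvest means that suppression is transient. Report it with its timing. Do not assume that protein carbonyls or 4-hydroxynonenal adducts in the stored samples can settle the question, because these markers may not respond as 3-nitrotyrosine does.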